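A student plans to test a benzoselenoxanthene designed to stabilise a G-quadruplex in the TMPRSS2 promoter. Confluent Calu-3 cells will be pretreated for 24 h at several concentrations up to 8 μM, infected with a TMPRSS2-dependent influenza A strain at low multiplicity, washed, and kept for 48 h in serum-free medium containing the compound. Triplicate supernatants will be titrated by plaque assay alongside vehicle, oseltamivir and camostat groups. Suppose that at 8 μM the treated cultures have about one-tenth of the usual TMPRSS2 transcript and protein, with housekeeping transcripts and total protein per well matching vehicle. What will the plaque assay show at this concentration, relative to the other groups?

I first need to consider what the plaque assay counts. TMPRSS2 cleaves haemagglutinin, so treated cells should release more uncleaved, non-infectious particles than vehicle cells do. A standard plaque assay supplies trypsin, which can activate some of those particles and so flatter the treated sample. Could that erase the difference? It might after a single round of infection, but low multiplicity and 48 hours require several rounds in the Calu-3 culture, where no trypsin is added. Activation during titration cannot restore virus that was never made because spread failed. The same consideration applies to camostat.

I also wonder whether a tenth of the usual protease is enough to sustain normal spread. An enzyme in excess can tolerate considerable depletion, so titre need not track protein proportionally. However, the strain depends on TMPRSS2, and even a threefold loss of infectious progeny per round would compound to roughly thirtyfold over three rounds. Residual cleavage seems more likely to leave some growth than to abolish the effect.

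The treated supernatant also carries compound into the assay, unlike vehicle, and a selenium-containing dye could damage virus under light. Counting at a thousandfold dilution or more leaves at most 8 nM on the indicator cells, so carryover should be minor. Dilution would not undo earlier light damage, but that needs appreciable illumination, and these cultures spend their time in a dark incubator. I would simply keep the harvested samples shaded.

I expect clearly fewer plaques at 8 μM than with vehicle, with a rough estimate of a ten- to hundredfold lower titre and some virus still detectable. The matching housekeeping transcripts and total protein argue against cell loss as the cause. Oseltamivir and camostat should also lower the titre, and the compound may approach them, although their exact ranking depends on the doses used.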